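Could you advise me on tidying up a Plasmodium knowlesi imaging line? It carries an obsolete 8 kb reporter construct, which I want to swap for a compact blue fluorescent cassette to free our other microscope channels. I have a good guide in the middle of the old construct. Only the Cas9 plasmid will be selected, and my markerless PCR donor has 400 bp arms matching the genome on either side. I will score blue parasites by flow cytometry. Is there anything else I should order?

Order primers to extend both arms to at least 800 bp, and keep your one guide. Each arm lies 4 kb from the cut, a distance P. knowlesi tolerates, probably because cut parasites generally use the donor or die. Length matters out there, though. As the gap nears 5 kb, expect about half of survivors to be edited with 800 bp arms, against roughly one in seven with yours. The evidence is slim, so measure the blue fraction after two to three weeks of recovery before settling on 8-12 clones.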